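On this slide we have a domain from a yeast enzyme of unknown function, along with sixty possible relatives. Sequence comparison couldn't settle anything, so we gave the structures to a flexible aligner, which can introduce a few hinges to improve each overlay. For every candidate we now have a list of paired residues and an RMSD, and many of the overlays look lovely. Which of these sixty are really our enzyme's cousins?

Remember that strangers look lovely too once you bend them. One helix resembles another, and hinges, even a few penalized ones, hide the fact that the pieces sit in different places. So keep the residue pairings and undo the bending. Go back to the original coordinates, fit all the paired alpha carbons with just one rotation and one translation, and calculate RMSD without dropping outliers. Weigh that number against alignment length, using known examples to set your cutoff. Cousins usually preserve their overall arrangement, and now your score can see it.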